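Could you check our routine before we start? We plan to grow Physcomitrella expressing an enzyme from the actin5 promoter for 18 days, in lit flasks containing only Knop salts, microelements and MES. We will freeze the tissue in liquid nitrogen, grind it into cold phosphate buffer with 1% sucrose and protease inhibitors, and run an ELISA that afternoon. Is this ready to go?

I paused over one ingredient, because it can feed cells and alter their development. Such ingredients can change how much protein a culture accumulates, in ways its appearance won't reveal.

Yours is sucrose. At 1% in the medium, it can eliminate most of an actin5-driven product from illuminated moss over two to three weeks, even though it induces caulonema just as yield-raising auxin does. An 18-day harvest could then make a good line look useless. The mechanism is unknown, but the effect needs moss growing in the sugar.

Your moss first meets sucrose as a frozen powder, when production has already finished. Throughout those 18 days it lives on light and minerals, which is the sugar-free culture I would recommend anyway. Keep the buffer as it is and run the plan as written.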